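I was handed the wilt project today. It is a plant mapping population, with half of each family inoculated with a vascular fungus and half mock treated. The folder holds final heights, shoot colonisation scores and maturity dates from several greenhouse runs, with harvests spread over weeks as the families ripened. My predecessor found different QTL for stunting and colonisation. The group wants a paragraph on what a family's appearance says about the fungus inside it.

First I need to correlate each trait with development time and multiply the two coefficients. With H as inoculated height over control height, C as colonisation and D as days to maturity, r(H,D) × r(C,D) tells me what to expect from timing alone. I'll take D from the mocks, since infection can hurry slow families more than fast ones.

I nearly wrote that different QTL mean unrelated traits, but both could track maturity. If slow families lose more height and also admit less fungus, as can happen in Arabidopsis with Verticillium, two middling negatives give something like +0.3. The handsome families would then tend, loosely, to be the most colonised.

Next I'll see what is left: [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], resampling families for an interval. If little remains, timing could account for the association, though I can't claim cause.

I should confirm that shoots were sampled at a matched stage, and keep the runs apart because season affects stunting. The direction isn't established across hosts, so my paragraph waits for our own coefficients.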